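What if a careful preparation leaves behind something that moves the reading?

One assay detects protein by the slowed tumbling of a fluorescent probe. Even clear, centrifuged cell extract contains DNA and RNA, which mimic binding, probably by thickening the liquid.

Likewise, thick legume suspensions can retain air after spinning. Heat-set gels then compress easily, probably because of voids, and their protein network seems weak. Both measurements respond to something that the cleanup missed.

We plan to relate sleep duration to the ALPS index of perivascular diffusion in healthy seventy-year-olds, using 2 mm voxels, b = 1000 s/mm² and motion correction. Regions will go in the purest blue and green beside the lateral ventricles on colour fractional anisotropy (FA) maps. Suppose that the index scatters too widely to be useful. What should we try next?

Our selection also relies on apparent purity. If an unseen contributor varies among samples, the score varies with it.

| Case | Reassuring step | What remains |
|---|---|---|
| Extract | Spinning until clear | Nucleic acids |
| Gel | Spinning out air | Bubbles |
| ALPS | Picking pure colour | Left–right axons |

People with more of those axons will seem to have freer perivascular diffusion, which could blur or imitate a sleep effect. Nucleic acids can be digested, but axons must be avoided.

Choosing still purer colours will fail, because crossing fibres inflate ALPS in voxels of normal colour and FA. Instead, black out the map wherever λ2/λ3, the middle tensor eigenvalue over the smallest, exceeds about 1.8, confirming the cutoff on pilot scans. Blinded to sleep duration, place 2 × 2 voxel regions in the remaining blue and green of each hemisphere. Expect lower values and usually less scatter, and report both versions, since masking may also remove real signal.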